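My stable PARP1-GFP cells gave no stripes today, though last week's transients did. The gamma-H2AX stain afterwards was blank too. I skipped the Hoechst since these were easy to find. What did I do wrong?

Skipping the Hoechst is the likely culprit. It sensitizes DNA to 405 nm light, so without it your usual settings may do very little damage. The blank gamma-H2AX points to that rather than to your stable line.

Add Hoechst 33342 as you did last week (typically 1 to 10 µg/mL for 10 to 20 minutes), rinse, and fire at the same settings alongside an untreated dish. PARP1 should appear within seconds. Fix 10 to 15 minutes later for gamma-H2AX, marking the field so you can find it again.

If both dishes stay blank, check the objective, zoom, dwell time, iterations and focus, and that the 405 is enabled for bleaching, then have its output measured. If gamma-H2AX returns without PARP1 stripes, try dimmer cells, with transients as a control.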